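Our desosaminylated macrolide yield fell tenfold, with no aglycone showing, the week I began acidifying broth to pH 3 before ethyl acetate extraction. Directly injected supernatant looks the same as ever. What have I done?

You've almost certainly left your product in the aqueous layer. The dimethylamino group of desosamine has a pKa of around 8.5 to 9, so at pH 3 the macrolide is essentially all protonated and barely enters ethyl acetate. The unchanged supernatant shows that the cells are making as much as ever.

Next time, spin out the cells and bring the supernatant to pH 9 to 9.5 with sodium carbonate or dilute NaOH, stirring well. Extract promptly two or three times with an equal volume of ethyl acetate, rechecking the pH between rounds because it tends to drift down. Avoid going above about 10 or leaving it alkaline for hours, since the lactone can open. Wash with brine, dry over sodium sulfate and evaporate below 40 °C. If you get an emulsion, a short spin usually breaks it.

The other possibility is acid damage. The lack of aglycone argues against losing desosamine, which is hard to hydrolyse anyway, but erythromycin A and some relatives rapidly dehydrate at pH 3 and can also shed their neutral sugar, and neither change gives the aglycone.

To tell these apart, split one broth, extract half at pH 3 and half at pH 9.5, and inject both layers from each, neutralising the aqueous samples straight away. Intact product in the acidic aqueous layer means it's simply partitioning. If it's missing from both acidic layers and there are new peaks, particularly 18 mass units lower, it has degraded. Dropping the acid fixes both.

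If you still have the aqueous layers from the bad runs, bring them to pH 9.5 and extract them today, as whatever has survived should be recoverable. And if you added the acid to get a cleaner extract, you can keep that step as a wash, provided your compound proves stable: discard the acidic ethyl acetate, then basify and extract. For an acid-sensitive compound, capture it on XAD-16 resin from neutral broth and elute with methanol instead.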